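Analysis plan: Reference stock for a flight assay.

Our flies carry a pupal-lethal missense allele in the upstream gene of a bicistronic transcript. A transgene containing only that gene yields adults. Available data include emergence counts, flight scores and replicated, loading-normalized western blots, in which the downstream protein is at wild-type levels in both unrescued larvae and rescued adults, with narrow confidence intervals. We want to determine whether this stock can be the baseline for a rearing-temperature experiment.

A single-gene rescue falls short when the mutation also lowers the other protein made from the message, leaving survivors that may be impaired. That situation calls for both intact coding sequences. Here the blots show that the downstream protein is spared, so we will use the existing stock.

We will tally defects among all emerging adults and compare flight scores with background-matched wild type, treating independently reared vials as replicates. We will report the mean difference with its confidence interval and accept the baseline if that interval lies within our prespecified margin.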